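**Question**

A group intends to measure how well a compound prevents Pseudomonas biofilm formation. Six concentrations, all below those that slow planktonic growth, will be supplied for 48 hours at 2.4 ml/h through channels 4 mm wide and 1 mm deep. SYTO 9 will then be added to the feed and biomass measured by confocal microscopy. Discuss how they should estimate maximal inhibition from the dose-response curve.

**Model answer**

Simple growth inhibition is the obvious concern, but the chosen concentrations lie below that range.

More important is that presence in a sample is being treated as membership of a structure. Whenever a method gathers bystanders too, the structure is overestimated. Vesicle preparations from infected cultures, for example, include virus particles whose RNA is mistaken for vesicle cargo.

Here, cells prevented from attaching can still settle, and about 1 mPa of shear may not remove them. The curve could then level off on a floor of loose cells. Nearly complete inhibition would look partial, as a severely defective mutant's phenotype can, and no fitting method could identify the excess.

The group should flush before imaging. Spare untreated channels should be used to select a faster flow that clears drifting cells without tearing biofilm. Every channel then gets that rate and duration, with its own warm medium. After staining at the growth rate with SYTO 9 and propidium iodide, they should fit the lower plateau using only retained, viable biomass.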